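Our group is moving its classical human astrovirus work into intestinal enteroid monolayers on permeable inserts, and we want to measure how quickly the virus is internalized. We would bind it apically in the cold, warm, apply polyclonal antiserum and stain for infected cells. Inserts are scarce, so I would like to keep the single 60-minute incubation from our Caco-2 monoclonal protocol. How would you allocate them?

Spend the first inserts on a time course. In Caco-2 cells, antibody choice alone can double a human astrovirus's half-escape time, from roughly an hour with one monoclonal to two with one serum, although genome release is half finished sooner. Enteroids may behave differently, so your old interval cannot settle this.

Allow twelve inserts per run, giving one antiserum insert and one antibody-free partner at each of 0, 30, 60, 120, 180 and 240 minutes. Express each antiserum count as a fraction of its partner's.

The starting fraction must be close to nothing. Otherwise, check that the inserts stayed cold, or use more potent antiserum, and try again. Keep spares for shorter incubations in case 30 minutes is already past halfway, and for longer ones in case four hours falls short or the fraction is still growing. Then interpolate between the warmed points on either side of 0.5.

Record that value as the half-time of escape from your antiserum in enteroids, and use it for the remaining inserts.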